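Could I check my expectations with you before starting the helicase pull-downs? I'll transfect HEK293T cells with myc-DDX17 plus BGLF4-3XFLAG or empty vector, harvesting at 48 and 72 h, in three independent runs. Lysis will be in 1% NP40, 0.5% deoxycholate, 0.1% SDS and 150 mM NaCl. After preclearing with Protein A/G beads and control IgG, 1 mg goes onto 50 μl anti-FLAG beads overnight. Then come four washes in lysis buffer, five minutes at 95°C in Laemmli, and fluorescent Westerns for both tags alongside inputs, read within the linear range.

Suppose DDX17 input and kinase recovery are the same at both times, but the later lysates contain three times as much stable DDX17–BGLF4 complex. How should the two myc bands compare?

Let's write the myc band as two contributions: DDX17 brought down by BGLF4, and DDX17 stuck to the beads. Heating in Laemmli releases both, so background could compress our ratio. If it equalled the early specific signal, we'd get four units against two, and a threefold change would look twofold. But we have precleared and washed four times in a buffer containing three detergents, so we expect much less. At an illustrative tenth of the early signal, we'd get 3.1 over 1.1, or about 2.8. Equal DDX17 input should keep that background similar, and our empty-vector lanes measure it at each time.

Next we ask whether the beads sample both lysates equally. Their capacity is roughly tens of micrograms, while a milligram of transfected lysate probably contains a few micrograms of kinase, so saturation is unlikely, and we are given equal kinase recovery. The complex is also stable in the lysate, and we wash in that same buffer. Any modest fractional loss should apply to both samples and cancel in the ratio.

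Finally, heating can release antibody chains at about 50 and 25 kDa. The heavy chain runs near tagged BGLF4, so we should glance at the empty-vector lane when quantifying FLAG. DDX17 runs at roughly 72–82 kDa, depending on the isoform, which puts our myc measurement well clear of it.

We should therefore see a 72 h myc band about three times as intense as the 48 h band, with matching myc inputs and recovered FLAG bands. Because we are reading fluorescence within the linear range, we can subtract the corresponding empty-vector signal, normalise to recovered kinase, and expect a ratio close to three.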